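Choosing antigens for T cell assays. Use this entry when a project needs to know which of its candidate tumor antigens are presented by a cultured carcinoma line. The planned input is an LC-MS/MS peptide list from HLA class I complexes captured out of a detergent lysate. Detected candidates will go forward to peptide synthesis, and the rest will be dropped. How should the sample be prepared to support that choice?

A peptide reaches the list only if it ionizes and gets selected for fragmentation. Detergents and polymers survive C18 desalting and interfere with both, so presented antigens can look absent. Hydrophilic interaction cleanup on polyhydroxyethyl aspartamide (PHEA) roughly triples identifications over C18 in heavily contaminated class I preparations from cell lines.

1. Pack 10 µl PHEA over glass fiber and rinse it. Equilibrate twice with binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), because retention requires high acetonitrile.
2. Dissolve dried peptides in 10 µl of 200 mM ammonium formate, then add 90 µl acetonitrile to match that solvent. Load.
3. Wash with 100 µl binding solvent. This is the key step, since contaminants leave while peptides stay.
4. Elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid. The extra water releases the peptides.
5. If yields stay low and detergent peaks or polymer ladders overlap the peptides, repeat on a fresh tip.

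Choose antigens from the PHEA run, and reclean any old C18 eluate before using it to drop a candidate.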